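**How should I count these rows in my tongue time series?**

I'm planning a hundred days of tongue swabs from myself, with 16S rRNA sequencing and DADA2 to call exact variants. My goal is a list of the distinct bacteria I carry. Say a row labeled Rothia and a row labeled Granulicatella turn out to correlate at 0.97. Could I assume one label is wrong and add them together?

**Best answer**

Don't add them on that basis. Those genera belong to different families, and near-perfect tracking between families does occur on the human tongue. You would very likely be listing two bacteria as one.

Use correlation, in raw counts as well as fractions, to pick pairs to investigate. Check the labels in the Human Oral Microbiome Database, then BLAST each sequence against whole genomes of both taxa and their close relatives. Compare the best full-length hits per genome. You need genomes because single representative sequences omit a cell's alternative 16S copies. This check comes without a measured accuracy, so save your hits.

Should one genome contain both, plot the read ratio. Try a reversible merge if it hugs that genome's copy ratio, but keep both rows if it drifts beyond noise or either thrives alone. Near-identical sequences with no common genome stay undecided, with totals given each way.

Most likely, yours will each match their own genus and score under about 90% against the other, whereas copies usually reach about 99%. In that case, list two organisms.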